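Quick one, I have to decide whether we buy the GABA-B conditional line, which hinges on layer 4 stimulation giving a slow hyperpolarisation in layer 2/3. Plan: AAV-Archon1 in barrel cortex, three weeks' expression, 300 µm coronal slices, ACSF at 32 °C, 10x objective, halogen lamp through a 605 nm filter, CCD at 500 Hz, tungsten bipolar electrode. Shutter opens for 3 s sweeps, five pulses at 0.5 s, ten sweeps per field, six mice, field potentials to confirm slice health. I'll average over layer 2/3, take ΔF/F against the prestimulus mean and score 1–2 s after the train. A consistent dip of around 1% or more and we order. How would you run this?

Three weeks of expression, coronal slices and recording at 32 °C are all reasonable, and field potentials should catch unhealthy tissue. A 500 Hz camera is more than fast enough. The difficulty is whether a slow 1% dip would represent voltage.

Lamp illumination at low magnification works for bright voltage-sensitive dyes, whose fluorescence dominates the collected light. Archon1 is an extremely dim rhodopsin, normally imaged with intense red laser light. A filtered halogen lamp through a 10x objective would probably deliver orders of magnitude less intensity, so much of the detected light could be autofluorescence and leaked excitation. Dividing by the prestimulus mean assumes that all this light stays constant once the shutter opens. Is there any reason to trust that to within 1%? Photostability measured in single cells under a laser says little about a lamp-lit tissue average, whose background can bleach by itself. Because the scoring window always follows the baseline, fading would look exactly like a slow hyperpolarisation. It would recur in all six mice, survive averaging and leave field potentials untouched. Nothing in the plan measures it, so drift alone could trigger the purchase.

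The imaging should therefore include matched sweeps without stimulation, ten per field, alternated with the stimulated sweeps under the same 3 s exposure. Subtract their mean from the stimulated mean before calculating ΔF/F. Then apply the same correction to independent unstimulated sweeps to see how much error remains at 1–2 s after the train would have ended. Buy the line only if the corrected dip consistently reaches about 1% and stands well clear of that error.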